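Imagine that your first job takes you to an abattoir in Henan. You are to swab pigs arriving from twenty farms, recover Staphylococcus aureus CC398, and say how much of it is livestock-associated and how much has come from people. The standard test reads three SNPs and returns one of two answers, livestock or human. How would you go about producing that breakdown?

You could count the two answers, but expect that to undercount livestock association. Those SNPs recognise one branch, the classic livestock lineage of Europe and North America. In China, most livestock isolates, pig MRSA included, come back human, and most of those sit in a separate regional clade found mainly in animals. It is probably animal-adapted. We know it from genomes available by 2019, so measure its share in your own herds.

Keep your livestock calls, and rename the others "outside the classic livestock clade". Sequence those and look for scn, chp, sak and tet(L). An incomplete immune evasion cluster plus tet(L) points towards the regional clade, whereas a complete cluster fits spillover from people better.

Those genes are supporting evidence, and the step that matters most comes next. Build a tree, with recombination masked, containing your isolates, classic references, and regional genomes from animals and people. Include methicillin-susceptible strains, because they form most of the regional clade. Map on hosts and genes. Then report classic livestock, regional, hospital and other isolates as separate counts.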